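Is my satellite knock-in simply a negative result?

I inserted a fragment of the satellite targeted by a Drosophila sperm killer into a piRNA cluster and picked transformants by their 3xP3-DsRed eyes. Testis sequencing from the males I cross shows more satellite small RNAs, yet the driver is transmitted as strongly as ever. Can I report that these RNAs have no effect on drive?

Best answer: Those red eyes mean a strong promoter is still sitting inside your cluster. It may leave the extra RNAs countable but inactive, so sequencing cannot validate your null. Evidence for this rests on one construct, but checking is cheap. Remove the marker with Cre if it has flanking loxP sites, or by editing otherwise. Confirm by PCR that the insert remains, then retest beside the marked and parental chromosomes. Corroborate by raising the RNAs from the native satellite. Kipferl knockout counts only once replicated sequencing shows they rise in testes of your assayed genotype.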